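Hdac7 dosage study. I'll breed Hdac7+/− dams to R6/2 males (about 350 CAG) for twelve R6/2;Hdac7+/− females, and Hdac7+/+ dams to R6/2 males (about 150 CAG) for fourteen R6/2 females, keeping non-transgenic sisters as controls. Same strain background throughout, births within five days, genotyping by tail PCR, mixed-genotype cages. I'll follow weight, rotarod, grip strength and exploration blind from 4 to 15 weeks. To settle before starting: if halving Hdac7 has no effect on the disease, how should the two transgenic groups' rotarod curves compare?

Your two transgenic groups will differ in more than Hdac7, because each inherits its repeat from a different set of sires. All the Hdac7 heterozygotes will carry roughly 350 CAGs and all their comparators roughly 150. Drift of a few repeats between littermates would matter little, but this is a gap of about 200, perfectly aligned with the genotype you are testing.

The direction is counterintuitive. Longer repeats usually mean earlier disease, but in R6/2 the relationship reverses at very large expansions. Mice with around 300 or more repeats have later onset and substantially longer survival, associated with lower transgene expression and reduced nuclear accumulation of the mutant fragment. The delay is on the scale of weeks to months, which is large against your 4 to 15 week window. Comparing each group with its non-transgenic sisters will not cancel it, since those sisters carry no expanded repeat. Presence-or-absence tail genotyping will not reveal it either.

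The dams also differ in genotype, which could affect rearing. That is probably minor, as Hdac7 heterozygotes are broadly healthy, and the non-transgenic sisters provide a check on it.

If halving Hdac7 does nothing, you should still expect the curves to separate, with the R6/2;Hdac7+/− group performing better. The 150-repeat mice should begin declining at roughly 6 to 8 weeks and be severely impaired by 12 to 15 weeks, while the 350-repeat mice should stay much closer to controls, possibly throughout the study. That would look like a convincing rescue, and statistical adjustment could not disentangle it because the repeat ranges do not overlap. Instead, cross Hdac7+/− dams to one set of males with about 150 repeats and compare R6/2;Hdac7+/− females with their R6/2;Hdac7+/+ littermates, sizing the repeat in every transgenic animal. With that design, no effect should give overlapping curves.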